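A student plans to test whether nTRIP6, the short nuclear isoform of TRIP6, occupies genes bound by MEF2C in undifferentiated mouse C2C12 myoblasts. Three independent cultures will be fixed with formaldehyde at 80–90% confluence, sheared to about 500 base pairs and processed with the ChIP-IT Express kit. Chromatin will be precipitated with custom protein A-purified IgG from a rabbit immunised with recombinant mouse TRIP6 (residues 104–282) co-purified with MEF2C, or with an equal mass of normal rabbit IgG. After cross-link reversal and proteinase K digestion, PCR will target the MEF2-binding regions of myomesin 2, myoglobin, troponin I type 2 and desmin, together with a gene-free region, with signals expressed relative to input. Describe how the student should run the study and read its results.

Standard ChIP assumes an antibody raised against the target alone, so that recovered DNA reports on that protein. Here the immunogen also contained MEF2C. The rabbit will probably have made antibodies against both, and protein A collects IgG regardless of specificity.

This matters greatly because all four test regions are MEF2 sites. Even a modest anti-MEF2C fraction could recover them efficiently, since MEF2C contacts DNA directly, whereas nTRIP6 would be tethered indirectly. Normal IgG and the gene-free region would remain negative, making the result look convincing. In addition, residues 104–282 are shared with full-length TRIP6, although its mainly cytoplasmic location makes that a smaller concern.

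As planned, enrichment is likely with or without nTRIP6 and cannot establish occupancy. The student should use an antibody raised against TRIP6 alone, or deplete this IgG on immobilised MEF2C and affinity-purify it on MEF2C-free TRIP6, confirming that it no longer precipitates MEF2C. Tagged nTRIP6 near endogenous levels would address isoform identity. The three cultures can then be analysed by quantitative PCR as percentage of input, alongside a separate MEF2C ChIP. Occupancy is supported if enrichment over IgG and the gene-free region falls after TRIP6 depletion while MEF2C binding persists.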